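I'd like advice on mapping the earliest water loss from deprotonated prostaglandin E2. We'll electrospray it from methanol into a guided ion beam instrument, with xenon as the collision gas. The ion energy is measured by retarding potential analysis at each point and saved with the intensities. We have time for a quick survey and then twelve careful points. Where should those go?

Looking for an onset may take you close to the bottom of an energy control, where different settings needn't produce different collisions. On a Q Exactive HF, for example, mediator spectra often stay the same from normalized collision energy 10 to about 18, possibly because of a lower limit on what is applied.

For that to mislead you, however, the setting must be standing in for an energy that you haven't measured. Yours is measured at every point, so you know that points separated on your axis represent different energies.

Use the ordinary threshold design. Find the approximate onset in the survey, put two points beneath it for the baseline, crowd seven through the initial rise, and spread three above. Then fit against the measured energies, converted to the centre-of-mass frame.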